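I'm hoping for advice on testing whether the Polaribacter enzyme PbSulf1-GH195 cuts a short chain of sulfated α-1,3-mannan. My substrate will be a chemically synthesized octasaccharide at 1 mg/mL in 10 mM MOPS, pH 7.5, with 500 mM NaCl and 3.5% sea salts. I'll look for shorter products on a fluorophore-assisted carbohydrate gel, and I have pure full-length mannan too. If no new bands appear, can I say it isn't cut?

Run the pure full-length mannan beside your octasaccharide, using the same enzyme batch and buffer. Its oligosaccharide ladder will show that the enzyme, labelling and gel all work, which is what makes a negative readable.

Use 0.01–0.1 mg/mL enzyme, include a heat-inactivated control for each substrate, and sample both early and after an overnight incubation. Load untreated octasaccharide as well so that you can recognize the starting material.

An empty result deserves more suspicion when someone is searching unpurified Conticribra weissflogii medium for mannan. Polaribacter enzymes can fail there, at least by anecdotal indications, so such samples call for anion-exchange enrichment and a spike check. Your substrate is synthetic, sits in defined buffer, and is already at the standard digest concentration. There is no exudate to remove and nothing to concentrate.

Go ahead with the direct digest. If shorter products appear only with active enzyme, the chain is cut. If the polymer gives its ladder while the octasaccharide stays unchanged, report that the enzyme doesn't detectably cleave it under these conditions.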